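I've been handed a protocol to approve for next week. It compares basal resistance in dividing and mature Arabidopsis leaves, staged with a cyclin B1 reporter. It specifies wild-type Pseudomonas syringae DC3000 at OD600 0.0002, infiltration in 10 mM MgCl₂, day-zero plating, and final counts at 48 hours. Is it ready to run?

The staging and dose look fine. What stops me is that every leaf meets something biologically active, and we'll describe the outcome as the leaf's own. When the means of observation changes the thing observed, all the samples can agree and still mislead. I remember that a common mitochondrial dye can make plant mitochondria look elongated, for reasons still unproven, and no amount of consistency among stained samples exposes it.

Our stain, in effect, is the pathogen. It supplies coronatine, which stimulates jasmonate signaling and damps salicylic acid defenses. That probably lets it overcome the extra protection in mature leaves, pushing our comparison toward zero. We could report equal resistance when we had shown only equal growth of one strain.

So it isn't ready. Young leaves can support more growth of a coronatine-deficient mutant even when the wild type shows no difference. Not every lab sees that, so I'll check it here. I'll add an existing mutant at the same dose and make it the primary comparison. Each age and strain gets eight samples, each pooling four discs from separate leaves, in three independent experiments. I'll require both strains' age differences, with confidence intervals and an interaction test, before we write anything about equal resistance.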